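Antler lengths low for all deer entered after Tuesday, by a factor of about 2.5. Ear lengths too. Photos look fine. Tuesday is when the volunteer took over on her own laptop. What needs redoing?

Probably only the numbers need converting. A factor of about 2.5 suggests her laptop is measuring in inches while your sheet expects centimetres (2.54).

- Check the units in her software, then measure one of the earlier photos on both machines.
- If it's inches, save a copy of the data and multiply all her lengths by 2.54, and any areas by 6.4516. Check Tuesday's own entries too.
- Remeasure five deer to confirm the correction.

If her units are right, look for a wrong saved scale or scale bar length. You only need to remeasure her photos if the ratio varies or the values were rounded too coarsely. Fix the setting before she enters any more.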